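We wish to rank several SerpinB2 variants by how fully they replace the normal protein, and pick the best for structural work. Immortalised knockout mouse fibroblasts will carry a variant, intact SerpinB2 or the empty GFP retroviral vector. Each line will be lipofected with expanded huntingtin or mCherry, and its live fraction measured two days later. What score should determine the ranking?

Write a line's viability with huntingtin as B × S × H, where B is viability with reagent alone, S is survival of the burden both plasmids share, and H is survival of huntingtin's additional burden. The mCherry wells give B × S, so dividing by them leaves only H. Yet S falls in empty-vector knockouts, and SerpinB2 restores it. Dividing by B preserves that rescue.

Therefore measure B in every line, counting floating cells too, and confirm comparable, adequate transfection. Rank variants by huntingtin viability/B, with mCherry viability/B alongside.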